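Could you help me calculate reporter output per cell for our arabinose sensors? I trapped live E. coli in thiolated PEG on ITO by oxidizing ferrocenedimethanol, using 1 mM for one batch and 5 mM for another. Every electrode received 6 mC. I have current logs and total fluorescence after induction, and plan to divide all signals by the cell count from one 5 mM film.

That count cannot serve both batches, because equal charge does not ensure equal gel. Below about 2 mM, little gel grows, probably because cells reduce the oxidized mediator before it crosslinks PEG. Your 1 mM sensors could look weakly induced simply because they hold few cells.

Take confocal stacks of rinsed films from both batches, and divide each background-corrected signal by that film's own cell count. Remake nearly bare sensors at 5 mM and +0.8 V for about 60 s, keeping the settling delay fixed. Only then compare reporter output.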